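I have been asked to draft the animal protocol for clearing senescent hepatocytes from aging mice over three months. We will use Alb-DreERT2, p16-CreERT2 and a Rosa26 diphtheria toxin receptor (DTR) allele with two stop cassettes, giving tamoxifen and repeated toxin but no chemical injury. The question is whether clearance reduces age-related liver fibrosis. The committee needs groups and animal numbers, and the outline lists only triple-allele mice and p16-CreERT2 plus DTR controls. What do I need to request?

That control could mislead me. After four weeks of CCl4, tamoxifen and toxin, Alb-Dre plus DTR mice develop very mild zone 1 and 2 fibrosis even without Cre, and Dre-negative mice do not. Whether a stop leaks or Dre cuts the wrong cassette, Dre plus DTR littermates should share any such background. I can't assume it carries over to uninjured old livers, or stays mild for three months. I'll request a full-length pilot, scored blind by zone, of carriers on toxin or vehicle beside toxin-treated noncarriers, all given tamoxifen. My main comparator will be Dre plus DTR littermates receiving tamoxifen and toxin.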